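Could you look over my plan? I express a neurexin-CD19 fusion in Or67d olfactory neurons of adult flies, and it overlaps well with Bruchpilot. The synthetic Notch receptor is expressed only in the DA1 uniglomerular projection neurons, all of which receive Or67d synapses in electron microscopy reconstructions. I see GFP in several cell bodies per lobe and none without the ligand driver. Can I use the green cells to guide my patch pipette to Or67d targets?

A synthetic Notch receptor responds to ligand on a touching membrane, whether or not a synapse is there. That causes trouble when non-partners carry the receptor. Neurexin fusions can look convincingly presynaptic and still label projection neurons of other glomeruli, probably through ligand left on axon shafts. For finding unknown partners, you would start with synaptobrevin or syndecan fusions and test them against known non-partners.

In your flies, however, every cell carrying the receptor is an established partner. There is no non-partner for stray ligand to label, so keep your construct and go ahead.

1. Image driverless siblings at the same settings to keep track of background.
2. Patch the green cell bodies, with dye in the pipette.
3. Confirm that each filled dendrite enters DA1, as you would in any targeted recording.

Do not treat dark cells as unconnected, since they may simply express little receptor. Experience with these ligands differs between labs, so check specificity yourself if you ever move to a broader receptor driver.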